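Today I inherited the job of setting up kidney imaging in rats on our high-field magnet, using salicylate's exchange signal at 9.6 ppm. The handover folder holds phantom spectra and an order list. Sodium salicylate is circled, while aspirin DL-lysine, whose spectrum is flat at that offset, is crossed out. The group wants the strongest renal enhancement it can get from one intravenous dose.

I am putting aspirin back on the list. A phantom lacks the esterases that turn it into salicylate within minutes, and with activation that quick, delivery may decide the outcome. In mouse kidneys it can yield about threefold more contrast than salicylate itself. That is not established for rats, so I need a pilot. I will inject fresh solutions of each at equal, tolerated molar doses and scan for 60–70 minutes, allowing for a peak around 30–40. Then I will choose by the rise in 1 − saturated/unsaturated signal above baseline.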